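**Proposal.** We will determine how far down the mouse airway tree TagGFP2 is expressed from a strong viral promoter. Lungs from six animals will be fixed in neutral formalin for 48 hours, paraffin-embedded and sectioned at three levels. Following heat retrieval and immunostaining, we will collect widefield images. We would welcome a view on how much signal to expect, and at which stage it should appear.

**Review.** Your first observation comes only after you have added a label to something that was already labelled. That makes sense if preparation wipes out the original, but a measurement can get by on a small, durable part of what went in. Proteomics has an example: biotin-tagged sections are discarded after a colour stain, although they can still give ordinary protein profiles, probably because extraction uncovers the tag.

The thing being written off here is TagGFP2's own light. Embedding may dim it considerably, but your brightest cells probably have plenty in reserve. You risk underestimating what the slides already show, and retrieval may destroy it.

Signal may therefore appear before any antibody is applied. Strongly expressed TagGFP2 can stay visible in lung after this schedule, with antibodies giving a brighter version of a similar distribution. Other labs have lost even strong reporters in paraffin, so please test yours. First dewax, rehydrate and mount in aqueous antifade with DAPI, omitting retrieval. Image promptly through FITC filters, with reporter-negative lung at identical settings. Allow about an hour. Immunostain an adjacent section from a known expressing lung for confirmation, and others wherever the signal fades, since dark distal airways wouldn't prove that expression stops there.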